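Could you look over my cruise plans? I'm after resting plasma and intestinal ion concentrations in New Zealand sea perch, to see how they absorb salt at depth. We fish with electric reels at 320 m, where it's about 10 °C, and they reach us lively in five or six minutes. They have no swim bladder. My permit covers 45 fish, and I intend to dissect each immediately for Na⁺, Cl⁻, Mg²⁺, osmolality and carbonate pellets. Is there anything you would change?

Yes, keep most of them alive and take your resting values after recovery. Even a lively fish has probably had seawater forced into its intestine on the way up. That leaves the front saltier and lower in Mg²⁺, which looks convincingly like absorption along the gut. Fish caught alike will be biased alike, so tight error bars won't warn you.

Here is how I would use your permit.

1. Dissect about ten aboard as a capture comparison. Move the others straight into aerated seawater at 10 °C, and watch their survival.
2. Keep them calm at that temperature. Sample batches at about nine days, four weeks and seven weeks to see whether the chemistry has settled, as the shortest sufficient period isn't known.
3. Before each batch, stop food and handling for four days or longer. Write down what every gut contains, because the deck fish may have just eaten.
4. Bleed, euthanise, and empty each intestinal segment into its own tube. Spin out the solids, working the same way at sea and ashore.
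5. Test for effects of group, segment and their interaction, treating segments as repeated measures within fish.
6. Pair each gut osmolality with that fish's plasma. Expect a near match at rest. An anterior surplus approaching 100 mOsm/kg, alongside raised Na⁺ and reduced Mg²⁺, suggests seawater. Estimate its share from Na⁺ using (deck − recovered)/(seawater − recovered).
7. Reserve several recovered fish to chase for six minutes through gradually warming water. Stress of this kind may explain around half the rise in plasma osmolality. It involves no towing, and its effect on gut fluid is untested, so collect that as well if you can.

Your pellets' mass and mineral composition, and intestinal total CO₂ if you add it, are probably fine from deck samples. When you write up, say that recovery also changes pressure, leaving a true depth effect possible. Should the fish not survive holding, present the ions as post-capture measurements and leave resting absorption unanswered.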